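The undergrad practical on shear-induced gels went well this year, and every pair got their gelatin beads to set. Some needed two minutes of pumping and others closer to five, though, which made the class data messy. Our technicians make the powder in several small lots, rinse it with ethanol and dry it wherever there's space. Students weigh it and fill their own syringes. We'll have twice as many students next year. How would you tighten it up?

I'd start by making one pooled, uniformly dried batch of powder. Differences in bead size, drying method, moisture and residual ethanol are the likeliest sources of scatter, because they change the hydration rate or how much gelatin is weighed out.

1. Give every lot the same ethanol rinses, then air dry thin layers to constant mass in one ventilated place, allowing 24 hours at 25 °C and about 25% relative humidity. Avoid high vacuum, which can slow wetting and therefore setting, even without heat.
2. Keep the emulsion stirring speed fixed, since larger beads need more pumping. Sieve out clumps, blend thoroughly and store airtight. Make about 25% extra.
3. Have technicians prefill and cap identical syringes. If weighing is a learning objective, keep it but specify a tolerance of about 2%.
4. Supply a fixed volume of liquid from one bath at about 20 °C. Ask students to hold the flanges, since warm hands soften gelatin.
5. Standardise the connector, soaking time, pumping rate and trapped air, which speeds setting. A metronome at one full stroke per second works well.
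6. Have students count strokes to a defined endpoint, such as an extruded blob holding its shape for 30 seconds, with a photograph for comparison.

Before scaling up, have one technician test any leftover lots in triplicate. If the lots differ, concentrate on the powder, and if they agree, concentrate on student technique. If a slow lot catches up after an hour in water before pumping, check how it was dried. Then run five syringes from the pooled batch to give the class an expected range.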